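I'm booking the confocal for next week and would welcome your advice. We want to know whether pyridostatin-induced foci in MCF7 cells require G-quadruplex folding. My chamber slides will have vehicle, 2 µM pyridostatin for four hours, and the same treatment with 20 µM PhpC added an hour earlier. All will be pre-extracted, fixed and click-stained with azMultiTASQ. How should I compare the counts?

Add a fourth chamber with only PhpC for five hours. This treatment can raise counts by itself, perhaps by half in nuclei and severalfold in cytoplasm, masking suppression if you simply compare the two pyridostatin chambers. That behaviour isn't firmly established, so measure it against vehicle.

In each replicate and compartment, divide the combination's mean by the PhpC-only mean, and pyridostatin's by vehicle's. Suppression means that a clear pyridostatin response becomes smaller on the PhpC background. Confirm that the absolute gain shrinks too, and that foci remain individually countable.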